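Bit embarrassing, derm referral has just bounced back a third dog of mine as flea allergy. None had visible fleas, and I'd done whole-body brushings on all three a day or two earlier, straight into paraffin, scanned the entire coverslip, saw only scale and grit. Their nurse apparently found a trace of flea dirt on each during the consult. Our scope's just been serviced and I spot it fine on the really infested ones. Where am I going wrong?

Most likely it's relying on paraffin alone. Flea dirt is dried blood, which spreads into a red halo on wet paper but stays as dark specks in oil, so some of your "grit" may have been the real thing. Heavy infestations supply obvious coils and commas, whereas allergic dogs often leave only a few crumbs, easily missed even on a careful scan.

Next time, try this:

1. Run a fine flea comb down to the skin for about five minutes, concentrating on the rump, tail base and thighs, since brushing can leave deep debris behind.
2. Remove the hair and halve the debris while dry. Scatter one half on white blotting paper and add three drops of water.
3. Let it dry for ten minutes, tap off the debris, then look for red-brown halos with a hand lens. Avoid combing scabs into the sample, as these can bleed too, and check for broken skin if only the paper is positive.
4. Meanwhile, scan the other half in paraffin for mites and flea dirt. Even one halo or characteristic particle counts. If you only have time for one flea dirt test, choose paper.

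To check the cause, put crushed dirt from an infested animal into both oil and water, and compare. It's also worth asking the nurse which method they used.

Both tests can be negative in flea allergy, because these dogs groom away the evidence. If the distribution fits, comb any household cats and run eight to twelve weeks of strict flea control before referring, for example an isoxazoline for the dog, with all other pets and the house treated too.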